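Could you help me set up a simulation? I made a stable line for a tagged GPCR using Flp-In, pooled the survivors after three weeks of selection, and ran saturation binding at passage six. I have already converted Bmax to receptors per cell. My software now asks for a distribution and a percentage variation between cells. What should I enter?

Most people would enter a tight bell curve, reasoning that every cell has the same insertion. However, surviving selection proves only resistance. With certain receptors, such pools contain everything from apparently empty cells to very high expressers, so a tight curve overcounts potential responders and understates their receptor load.

Stain your tag alongside parental cells and use the background-corrected distribution, scaled to your mean. Meanwhile, preserve that mean while testing zero, one-quarter and one-half negatives, with coefficients of variation of 35% to 150% among positives. These settings are exploratory. If they change your answer, staining is essential.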